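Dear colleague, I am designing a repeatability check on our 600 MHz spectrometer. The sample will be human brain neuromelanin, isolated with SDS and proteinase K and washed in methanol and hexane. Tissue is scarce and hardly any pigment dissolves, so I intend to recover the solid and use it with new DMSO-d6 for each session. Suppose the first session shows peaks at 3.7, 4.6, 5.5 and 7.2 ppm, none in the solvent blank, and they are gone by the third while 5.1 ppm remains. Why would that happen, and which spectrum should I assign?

Your sessions would be successive extractions. When little of a solid dissolves, minor soluble compounds can dominate the first extract and then run out, even after solvent washing. This happens in the vial, whatever the magnet, and a solvent blank cannot show it.

The explanation is only partly known. The 5.1 ppm signal comes from dolichol and persists. The 3.7, 4.6 and 5.5 ppm signals belong to smaller, faster-diffusing molecules that are not covalently joined to the dolichol-bearing material. Residual protein is one possible source. Evidence for washout at 7.2 ppm is thin, and that compound could be foreign or a small melanic oligomer that is exhausted early.

I would make the series deliberate.

First, prepare a tissue-free control with the same reagents and tubes, and disregard the peaks it contains.

Second, give about 1.0 mg of pigment 48 hours of very slow stirring in 0.7 mL of 99.8% DMSO-d6, then centrifuge. Do this three times in all on that pellet, with fresh solvent, and keep every supernatant. This is the part that matters most.

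Third, measure all three identically with an internal standard. WATERGATE suppression, about 8192 scans and 1.5 Hz line broadening work at 400 MHz, so start there and fix your settings for the series.

Fourth, run HSQC and water-suppressed diffusion spectroscopy (DOSY) on the first supernatant. Try a 200 ms diffusion time, 2 ms gradients and 32 gradient strengths with 512 transients each. Diffusion will not reliably distinguish free dolichol from pigment components of comparable size.

Finally, compare integrals against both the standard and 5.1 ppm. This shows what is separable, but neither identifies it nor proves that the remainder is covalently bound. Should everything decline together, the soluble pool is running low, and you should rely on the first extract's DOSY. With the selective loss you describe, continue until the ratios stabilize and assign the later spectra.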